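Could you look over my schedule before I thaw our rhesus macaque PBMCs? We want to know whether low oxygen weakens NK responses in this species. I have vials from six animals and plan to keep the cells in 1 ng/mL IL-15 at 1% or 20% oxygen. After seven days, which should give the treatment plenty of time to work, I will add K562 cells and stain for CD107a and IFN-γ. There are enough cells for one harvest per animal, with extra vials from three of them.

Move your main harvest to day 3. In human PBMCs, both responses are suppressed then, but by day 7 degranulation looks equal and IFN-γ is higher in hypoxia. The likely reason for that reversal is that cells at 20% divide and lose cytokine output, while hypoxic cells barely divide. Waiting weakens your control.

The human evidence is limited and may not transfer to macaques, so use your extra vials first.

1. Label whole PBMCs with a division-tracking dye, and pilot days 3 and 7. Avoid NK enrichment, which can hide the K562 response deficit.
2. Challenge for five hours at each culture's own oxygen level, including wells without targets.
3. For each animal and marker, subtract the unstimulated percentage of positive NK cells from the stimulated percentage. Divide the 1% result by the 20% result, and report both alongside the ratio.
4. If IFN-γ is higher in hypoxia, compare cells with equal division counts. A shrinking gap points to proliferation.

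Use day 7 to measure target death, since killing can stay impaired after degranulation has equalized.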